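Dear colleague,

Growth curves are supposed to tell parasitologists whether depleting an enzyme has done harm. Bloodstream trypanosomes, though, keep dividing normally with most of their mitochondrial ATPase gone, because they need so little of it.

Peak muscle calcium is supposed to report nerve function in worms. Yet mutants with severely reduced transmitter release can peak normally, probably through heightened muscle excitability, and betray themselves by tiring early. The mechanisms differ, but both readings stay high over a badly weakened process.

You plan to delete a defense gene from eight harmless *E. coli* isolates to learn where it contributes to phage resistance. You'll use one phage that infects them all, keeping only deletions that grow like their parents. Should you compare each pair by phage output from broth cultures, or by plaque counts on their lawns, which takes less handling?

You will be calling something dispensable when a reading doesn't change, which is unsafe if partial activity gives the full reading. A plaque, like parasite growth or the calcium peak, probably tolerates a large shortfall, here in progeny per infection. Parent and deletion could plate identically every time although the gene restrains the phage.

Choose broth for all eight pairs, since plating can understate defense and liquid can reveal more of it. Infect matched exponential cultures at 0.001 to 0.01 phage per cell. Collect after roughly three hours, once phage on the deletion strain has risen at least a hundredfold but before it levels off. Titer cell-free samples on one permissive, defense-free host, in biological triplicate. Then plate any apparent negatives on their own lawns too, before writing "no defense detected".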